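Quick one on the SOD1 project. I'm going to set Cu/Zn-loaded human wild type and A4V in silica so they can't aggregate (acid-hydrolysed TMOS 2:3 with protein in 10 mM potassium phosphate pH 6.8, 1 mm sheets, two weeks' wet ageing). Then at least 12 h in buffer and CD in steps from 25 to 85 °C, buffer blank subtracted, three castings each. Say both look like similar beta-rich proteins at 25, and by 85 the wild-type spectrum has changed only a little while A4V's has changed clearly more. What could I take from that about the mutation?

The first thing I'd weigh is methanol, since TMOS hydrolysis could leave roughly 20 to 30% in the fresh gel and stress A4V more than wild type. But it diffuses out of a 1 mm sheet in minutes to tens of minutes, against at least 12 hours in excess buffer. Little should remain, and similar starting spectra argue against gross lasting damage.

Next is the temperature range. Fully metallated wild type melts at roughly 90 °C or above, so a small change by 85 °C is expected and you won't have a complete transition. Metal loading matters because apo SOD1 melts some 30 to 40 degrees lower. Your buffer has no strong chelator and the wild type's persistence argues against general stripping, though poorer metal retention could be part of A4V's defect.

You could reasonably conclude that A4V adopts a broadly native-like fold but is less thermally stable than wild type in silica, under conditions that prevent aggregation from driving the change. Assuming comparable initial metal loading, that points to destabilisation of the individual dimer by the mutation. Report it qualitatively, because these curves won't give a melting-temperature difference or ΔΔG, or distinguish weaker folding from easier metal loss or dimer loosening.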